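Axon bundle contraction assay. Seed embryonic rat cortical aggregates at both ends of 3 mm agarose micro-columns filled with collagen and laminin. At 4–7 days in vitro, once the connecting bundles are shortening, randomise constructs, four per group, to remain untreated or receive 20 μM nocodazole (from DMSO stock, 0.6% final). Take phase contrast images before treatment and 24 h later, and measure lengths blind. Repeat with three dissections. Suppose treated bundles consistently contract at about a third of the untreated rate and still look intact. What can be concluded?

Let's list what separates our groups. Randomisation balances age and starting length, and each bundle is measured against its own baseline. The treated group, however, gets both nocodazole and 0.6% DMSO, so the solvent's effect does not cancel.

How much would it have to do? To explain the result, DMSO alone would have to remove two thirds of the contraction within a day. At 0.6%, roughly 85 mM, it is above the level we would prefer for neurons, and a modest effect is plausible. But its strong effects on membranes and the cytoskeleton generally need concentrations of a few percent, whereas 20 μM nocodazole is ample to disrupt dynamic microtubules. The solvent could shift our estimate, but it is unlikely to produce so large a slowdown in intact bundles.

We should also ask whether the neurons are simply dying. Widespread degeneration would usually show as beading or fragmentation, so their appearance argues against that. Phase contrast cannot exclude impaired transport or signalling, though, and both are ways in which losing microtubules could reduce contraction indirectly.

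We can conclude that the treatment slows contraction by about two thirds, most likely through nocodazole, which supports a role for microtubules in normal bundle shortening. We have not shown that microtubules generate the force themselves. Adding a 0.6% DMSO group with matched handling would pin down the drug's exact share, and we should expect it to contract at close to the untreated rate.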